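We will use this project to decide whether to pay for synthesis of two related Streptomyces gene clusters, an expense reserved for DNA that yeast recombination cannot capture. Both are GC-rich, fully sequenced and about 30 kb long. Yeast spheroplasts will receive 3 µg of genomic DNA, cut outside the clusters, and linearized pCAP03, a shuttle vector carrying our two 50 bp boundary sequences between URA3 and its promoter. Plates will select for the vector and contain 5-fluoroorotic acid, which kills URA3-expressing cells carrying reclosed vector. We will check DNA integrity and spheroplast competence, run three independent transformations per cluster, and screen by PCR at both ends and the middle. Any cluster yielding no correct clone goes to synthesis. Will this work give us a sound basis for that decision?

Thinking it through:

Three micrograms of a roughly 8 Mb genome contains about 350 million copies of each cluster, and 30 kb fragments survive careful handling well. With integrity and competence checked, a shortage of target is unlikely. GC-rich DNA often lacks sequences that yeast can use as replication origins, but pCAP03 supplies its own, so maintaining an insert this size should be feasible too.

Inside the cell, capture depends on both 50 bp boundary sequences finding their partners. That length can work, but efficiency varies considerably with the sequence chosen and its distance from the cut end. Short GC-rich sequences may also pair with similar sites elsewhere, including the related cluster. Our three PCRs should reject most partial or misplaced captures, but cannot make correct ones more frequent. All three transformations use the same boundary sequences, so a poor choice would fail three times while our DNA and competence checks looked perfect.

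Vector that captures nothing can still reach the plate. Selection with 5-fluoroorotic acid removes reclosed molecules only if they express URA3, so those that lose bases during joining, or otherwise inactivate the gene, can survive. When capture is rare, these escapes may dominate. If one colony in a hundred were correct, screening thirty would miss it about 74% of the time, whereas screening three hundred would miss it only 5% of the time. An empty screen could thus reflect the vector design or the sampling, with a perfectly capturable cluster behind it.

As written, the work can justify skipping synthesis when it succeeds, but a failure would not show that yeast cannot capture the DNA. We are confident of that gap, though either cluster may well work first time. Before paying, we should retry any failed cluster with homology arms of about 1 kb near the cut ends, in a vector that does not rely on the short URA3 insertion, and screen several hundred colonies in pools. Only a cluster that fails again should go to synthesis.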